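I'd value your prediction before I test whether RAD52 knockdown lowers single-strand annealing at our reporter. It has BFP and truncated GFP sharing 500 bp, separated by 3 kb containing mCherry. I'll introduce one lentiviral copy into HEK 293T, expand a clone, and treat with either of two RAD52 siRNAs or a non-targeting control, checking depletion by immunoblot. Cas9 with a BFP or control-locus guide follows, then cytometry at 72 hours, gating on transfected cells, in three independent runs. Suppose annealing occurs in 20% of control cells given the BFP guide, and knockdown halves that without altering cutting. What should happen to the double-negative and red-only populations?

Let's draw the products first. We start with blue and red cells. An end-joining indel in BFP leaves a red-only cell, while annealing between the repeats deletes mCherry and gives a double-negative cell, provided the fused gene inherits the GFP truncation.

Our starting clone deserves a check, because reverse transcriptase can switch between 500 bp direct repeats and delete the intervening sequence during lentiviral delivery. That could affect a substantial share of integrants, but they would lack mCherry. Choosing a blue and red clone and confirming the full cassette by PCR removes the problem.

Now, what fails to cancel against our controls? The control-locus guide accounts for silencing and spontaneous loss under each siRNA, but it cannot account for large deletions caused by cutting the reporter. Those can also be double-negative and need not depend on RAD52. If they contribute roughly 3 points, we would see 23% fall to 13%. They would have to rival annealing itself to seriously blunt the fold change, which is unlikely with long repeats so close together.

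Finally, should the lost 10 points turn up as red-only cells? Equal cutting doesn't guarantee that. RAD52 acts after extensive resection, and ends with kilobases of single-stranded DNA are poor substrates for classical end-joining. Some may be rescued by alternative end-joining, but they only become red-only if mCherry expression survives. Others may undergo recombination, or the cells may arrest or die. Even losing all those cells would only lift an illustrative 40% red-only fraction to about 44%, with double-negatives at 11%.

So we expect double-negatives to fall from about 20% to roughly 10%, or slightly above, with both siRNAs. Red-only cells should stay similar or rise modestly, probably by well under 10 points. A flat red-only population would be fully consistent with reduced annealing.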